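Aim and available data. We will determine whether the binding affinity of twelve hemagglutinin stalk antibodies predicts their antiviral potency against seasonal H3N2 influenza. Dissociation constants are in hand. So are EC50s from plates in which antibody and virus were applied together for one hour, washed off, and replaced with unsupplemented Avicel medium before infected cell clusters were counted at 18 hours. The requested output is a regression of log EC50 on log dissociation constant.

Potency will be remeasured before modeling. Clusters require spread, which stalk antibodies can inhibit after entry, so the existing EC50s may be inflated by around an order of magnitude, and unevenly enough to distort the slope. New titrations will maintain each antibody at full concentration in the overlay and score foci of at least five cells. Continuous-exposure EC50s will enter the regression. Because evidence for omitting preincubation is limited, overlay-only dosing will be accepted only where parallel triplicates match continuous exposure within replicate variation.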